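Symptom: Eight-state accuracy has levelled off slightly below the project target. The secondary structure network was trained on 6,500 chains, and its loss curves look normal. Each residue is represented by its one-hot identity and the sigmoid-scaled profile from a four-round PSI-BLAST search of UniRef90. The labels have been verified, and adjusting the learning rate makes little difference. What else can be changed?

Try earlier profiles. Later rounds admit distant relatives whose local structure can differ, which probably blurs the signal and can cost around two points. Rerun with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, saving through `-out_ascii_pssm`. Replace the current profile with the log-odds from rounds 1 and 2, concatenated into 40 columns, and retrain. Dropping the sigmoid, which flattens strong scores, may add a little more. This fix does not help in every lab, so confirm it against your existing inputs on validation data with several seeds.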